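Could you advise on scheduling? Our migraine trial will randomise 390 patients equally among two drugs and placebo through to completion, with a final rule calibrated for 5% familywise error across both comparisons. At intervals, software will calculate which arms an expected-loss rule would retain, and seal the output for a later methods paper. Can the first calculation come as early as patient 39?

Testing two drugs needs no further correction, because your calibration covers both. What catches the eye is a rule judging options on very few observations.

When such a rule actually drops arms, false positives can exceed their target, probably because a chance extreme receives no further data to dilute it. That is why those trials may need a larger first stage. But the rule has to influence who is recruited to what, and your output stays sealed while every arm fills to 130. Your final data will be the same whenever the software runs.

Go ahead with the first calculation at patient 39. Schedule the rest as suits the methods paper, and analyse the trial with the final rule as it stands.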